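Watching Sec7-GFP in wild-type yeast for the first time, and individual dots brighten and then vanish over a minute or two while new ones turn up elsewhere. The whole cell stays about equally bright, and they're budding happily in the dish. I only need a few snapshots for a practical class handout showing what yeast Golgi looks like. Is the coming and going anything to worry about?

No, that's normal. You're watching Golgi cisternae mature: each one gains Sec7 as it becomes a late Golgi compartment, then loses it a minute or two later as it breaks up into transport carriers. Some dots also drift out of focus. Steady overall brightness and continued budding suggest that your imaging is gentle enough.

For the handout, take a single plane through a budded cell, or project a quick z-stack, and add a brightfield image and a scale bar. In the caption, mention that budding yeast has scattered cisternae instead of the textbook stack, and that Sec7 shows only the late ones.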